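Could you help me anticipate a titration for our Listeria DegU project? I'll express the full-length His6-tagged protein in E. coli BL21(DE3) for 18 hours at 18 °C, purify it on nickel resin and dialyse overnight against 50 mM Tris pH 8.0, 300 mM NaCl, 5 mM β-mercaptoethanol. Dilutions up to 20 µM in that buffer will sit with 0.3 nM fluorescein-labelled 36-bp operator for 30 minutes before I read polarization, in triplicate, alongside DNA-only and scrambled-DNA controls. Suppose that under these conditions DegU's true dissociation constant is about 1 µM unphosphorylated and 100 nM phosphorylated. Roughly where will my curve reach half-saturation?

We first need to ask which form of DegU reaches the plate. In E. coli, acetyl phosphate or a noncognate kinase could phosphorylate some of it. With a tenfold affinity difference, a simple mixture model says we would need roughly 10% still phosphorylated to halve the apparent dissociation constant.

However, aspartyl phosphates on response regulators generally hydrolyse over seconds to hours. After lysis, we remove the donors on the nickel column and dialyse overnight without supplying any more. The probably modest starting fraction therefore decays with no replacement. A residual 1% would move our midpoint only to about 0.9 µM, so a substantial shift is unlikely.

Could the titration itself distort the midpoint? Our 0.3 nM probe is thousands of times below the dissociation constant, so free and total protein are effectively equal. Thirty minutes should be ample for micromolar binding, and the stated affinity already accounts for the 300 mM salt.

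We should expect half-saturation at about 1 µM DegU, reflecting the unphosphorylated protein. For simple binding, 20 µM gives about 95% saturation, so we should fit the upper plateau, cluster points between 0.1 and 10 µM, and use the scrambled DNA to check for nonspecific signal at the top.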